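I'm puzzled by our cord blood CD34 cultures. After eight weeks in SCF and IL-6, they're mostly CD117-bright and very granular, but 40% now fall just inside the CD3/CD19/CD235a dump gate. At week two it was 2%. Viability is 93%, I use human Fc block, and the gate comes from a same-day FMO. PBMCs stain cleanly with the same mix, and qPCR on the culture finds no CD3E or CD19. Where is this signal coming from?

My best bet is nonspecific antibody binding by mast cells, apparently through their granules, which Fc block can miss. An FMO omits those antibodies, so it cannot show this. Run unstained, dump FMO, isotype and fully stained week-eight cells. The isotype tube is your full panel with the dump antibodies replaced by controls matched for isotype, fluorochrome and concentration.

- If only the isotype and full stain shift, it is nonspecific binding. Gate above the isotype's dim population, titrate the antibodies on these cells and replace any streptavidin step with direct conjugates. Try heparin alongside Fc block in all tubes. Its effect may vary, so find the lowest dose that reduces isotype staining without dimming PBMC positives.
- If unstained cells already reach the gate, it is autofluorescence. Gate on the culture's own controls, or move the dump to a far-red channel.
- If the FMO also shifts but unstained cells don't, check CD117 spillover.

Real lineage contamination is unlikely. Confirm identity with FcεRI or tryptase, and consider dropping the dump.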